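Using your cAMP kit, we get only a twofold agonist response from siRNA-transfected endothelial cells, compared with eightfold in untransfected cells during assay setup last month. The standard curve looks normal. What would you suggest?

The likeliest cause is the condition of the cells after transfection, since a normal standard curve suggests the detection reagents are working. However, the two experiments were a month apart, so we suggest comparing untransfected, reagent-only, non-targeting siRNA and target siRNA cells on one plate. Use the same passage and test each in triplicate with vehicle, fresh agonist and 10 µM forskolin, keeping parallel wells for a cell count.

If the reagent-only or non-targeting cells lose their response, transfection stress or cell loss is responsible, and the forskolin signal will often fall too. Try 5 to 10 nM siRNA with half the lipid, transfect at about 70% confluence without antibiotics, and return to complete medium after four to six hours. Assay at 48 to 72 hours, ideally after replating equal numbers the day before. If toxicity persists, switch to a reagent intended for endothelial cells or to electroporation.

If untransfected cells also give only twofold, look at passage number and stimulation conditions. Primary endothelial cells can lose receptor responses in culture, so thaw an early vial and match last month's serum lot and confluence. A good starting point is 0.5 mM IBMX to prevent cAMP breakdown, with 15 to 30 minutes of stimulation. If every group recovers, the old agonist stock was probably at fault.

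If only the target siRNA reduces the response, you may have a real result. A preserved forskolin response points to the receptor or its G protein coupling, while a reduced one at equal cell numbers suggests altered cyclase or phosphodiesterase activity. Confirm the knockdown and repeat with an independent siRNA.

Before running anything, check that you calculated both fold changes from interpolated cAMP concentrations, because raw signal in a competitive assay is not proportional to cAMP. Basal and stimulated samples should both fall on the steep part of the curve, so adjust cell number or lysate dilution if either sits near a plateau.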